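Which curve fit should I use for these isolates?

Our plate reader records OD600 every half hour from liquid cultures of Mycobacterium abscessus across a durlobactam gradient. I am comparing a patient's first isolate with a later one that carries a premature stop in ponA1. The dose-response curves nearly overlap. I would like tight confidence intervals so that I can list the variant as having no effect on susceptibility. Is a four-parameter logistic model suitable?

No fit can establish that, because your reader still measures growth in broth. Laboratory strains lacking PonA1 can look almost unchanged in liquid while their durlobactam MIC on agar climbs more than sixteenfold. Your stop codon is therefore a reason to suspect resistance.

Spot both isolates and a susceptible reference on 7H10 agar containing doubling concentrations from 1 to at least 128 mg/L, with drug-free controls. After five days, divide the later MIC by the first. A rise of fourfold or more, confirmed independently, indicates reduced susceptibility. Hold off on calling the variant neutral.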